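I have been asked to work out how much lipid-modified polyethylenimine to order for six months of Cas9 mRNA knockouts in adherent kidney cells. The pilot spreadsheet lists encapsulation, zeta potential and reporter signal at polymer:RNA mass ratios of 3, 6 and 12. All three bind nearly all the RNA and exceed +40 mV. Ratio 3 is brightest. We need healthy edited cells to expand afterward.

Ordinarily I would multiply our RNA requirement by three, but that assumes the least polymer is gentlest. Despite its binding and charge, ratio 3 could be aggregating and settling onto cells, raising both brightness and toxicity. Before ordering, I will measure diameters after our actual complexation time, along with viability. I will remake anything micron-sized at pH 5.4 with identical amounts, alongside buffer-only and polymer-only controls. Smaller particles and recovered viability would implicate aggregation. I will budget for a dispersed, tolerated ratio that edits well, which could double or quadruple the order.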